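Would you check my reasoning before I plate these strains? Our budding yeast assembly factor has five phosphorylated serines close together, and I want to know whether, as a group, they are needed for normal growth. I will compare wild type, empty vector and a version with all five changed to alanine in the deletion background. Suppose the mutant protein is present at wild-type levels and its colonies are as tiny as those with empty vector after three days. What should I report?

Report that the five serines, taken together, are needed for normal growth.

The result that misleads in this kind of experiment is a full alanine mutant that looks healthy. In yeast Ltv1, replacing an entire serine cluster hides defects that appear when only part of it is replaced, so normal growth cannot show that phosphorylation is dispensable. Your supposed mutant, however, grows as badly as cells with no protein at all. The defect is in plain view, and nothing has masked it. Because your question concerns the serines as a group, the three strains you have chosen answer it.

Grow them in medium that selects for the plasmid, bring the cultures to the same density, and spot tenfold dilutions side by side. Photograph the plate on day three and present it beside your protein measurements. With the outcome you describe, write that replacing the five serines with alanine abolishes the protein's ability to rescue the growth defect without lowering its abundance.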